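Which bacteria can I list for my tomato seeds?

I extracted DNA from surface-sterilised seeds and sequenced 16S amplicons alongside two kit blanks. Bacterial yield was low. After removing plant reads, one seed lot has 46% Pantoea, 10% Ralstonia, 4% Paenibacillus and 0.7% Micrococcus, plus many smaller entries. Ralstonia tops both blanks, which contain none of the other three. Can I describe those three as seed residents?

Your blanks cannot clear them all. Most kit contaminants are so scarce that any given PCR receives one molecule or none. Turning up in seeds alone is therefore quite ordinary for a contaminant.

Amplify about five separate aliquots of one blank extract to see whether Ralstonia consistently dominates. If it does, discard clusters below 50 reads, take the five leading taxa from each blank, and find which is highest in this seed lot. Assuming that is Ralstonia, your upper line is 10% and your lower line is a fifth of that, 2%.

Pantoea clears the upper line, so report it. Paenibacillus lies between the lines and is missing from all blanks, so call it likely, provided the new blanks also lack it. Leave Micrococcus out, since it cannot be told from background. Recalculate for every lot, and adjust the one-fifth factor if your blank replicates call for it.

If no contaminant dominates consistently, amplify each seed extract several times and retain repeatable taxa unexplained by controls. Neither route proves that the DNA came from inside the seed.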